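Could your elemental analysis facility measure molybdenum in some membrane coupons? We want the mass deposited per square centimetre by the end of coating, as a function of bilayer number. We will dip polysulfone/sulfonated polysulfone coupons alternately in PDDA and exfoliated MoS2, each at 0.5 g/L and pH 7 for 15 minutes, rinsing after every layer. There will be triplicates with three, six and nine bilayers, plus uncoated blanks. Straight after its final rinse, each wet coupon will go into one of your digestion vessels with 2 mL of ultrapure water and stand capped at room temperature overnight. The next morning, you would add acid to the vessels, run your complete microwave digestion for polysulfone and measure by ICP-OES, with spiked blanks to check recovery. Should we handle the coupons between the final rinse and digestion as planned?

An overnight stand in ultrapure water could change the coating. Loosely held flakes may detach, and exfoliated MoS2 can oxidise slowly in aerated water, releasing soluble molybdate. The coupon lifted out the next morning might therefore carry less molybdenum than it did after its final rinse.

In this procedure, however, nothing is lifted out or poured away. The coupon enters the digestion vessel immediately, and acid is added to that same vessel with the water still present. Molybdenum on the membrane, in suspension, in solution or on the wetted wall all enters the digest. It forms no volatile species under these storage conditions, and the cap guards against spills and dust. Because ICP-OES measures the total element regardless of its earlier chemical form, redistribution overnight leaves the requested quantity unchanged. It would matter for a study of coating structure or retention, but the aim here is the mass present when coating ended.

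The 2 mL of water will dilute the acid somewhat, but that is an ordinary volume to accommodate in a closed-vessel digestion. Oxidising conditions strong enough to destroy polysulfone completely should also dissolve thin MoS2 flakes, so undigested sulfide is a small concern even though a soluble spike does not test it directly. Spiked blanks will reveal general recovery losses, and uncoated coupons will show any molybdenum from the polymer, reagents or vessels. Liquid carried over on a wet coupon comes from the final rinse and should contribute little, while the triplicates will show how much coating and handling vary together.

Drying the coupons or storing them elsewhere would add handling and a chance to lose flakes, without improving the measurement. There is good reason for confidence in the proposed sequence, since it rests on conservation of molybdenum within one closed container. The coupons should be handled as planned, and the facility can divide the blank-corrected mass in each whole digest by the coupon area to give the deposit at three, six and nine bilayers.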